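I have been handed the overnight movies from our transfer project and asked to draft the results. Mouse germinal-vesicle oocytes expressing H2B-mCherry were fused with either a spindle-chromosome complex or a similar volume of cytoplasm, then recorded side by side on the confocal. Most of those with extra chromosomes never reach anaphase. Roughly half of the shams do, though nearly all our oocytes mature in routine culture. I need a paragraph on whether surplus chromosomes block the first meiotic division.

The shams are doing badly too, which points to stress from handling or filming. Sharing a microscope cancels that stress only if both groups tolerate it equally, and the transfer might lower their tolerance. Extra labeled chromatin could mean extra light damage, but that is a guess. More movies would just repeat any artifact.

So I need oocytes that are never filmed. I will divide each batch of transfers and shams between confocal and incubator, with the same reporter injection, fusion, medium and timing. Next morning I will count polar bodies in all four groups and confirm segregation on spreads.

Then I will take the sham fraction dividing minus the transfer fraction, once for each location. Whatever gap remains in the incubator I can assign to the transfer. If it vanishes, with a confidence interval tight enough to exclude a meaningful effect, the failure depends on imaging.

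For now my draft will say: "Fewer recipients entered anaphase during live imaging, which may reflect greater sensitivity to the imaging conditions."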